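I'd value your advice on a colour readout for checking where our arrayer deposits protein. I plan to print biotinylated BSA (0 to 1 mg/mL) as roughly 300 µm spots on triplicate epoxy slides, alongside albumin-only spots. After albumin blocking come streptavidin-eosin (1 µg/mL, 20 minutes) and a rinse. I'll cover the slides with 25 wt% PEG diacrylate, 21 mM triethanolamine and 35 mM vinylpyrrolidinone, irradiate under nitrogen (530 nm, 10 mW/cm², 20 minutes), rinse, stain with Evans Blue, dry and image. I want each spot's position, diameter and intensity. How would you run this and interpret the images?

I find it easiest to follow one eosin molecule. It arrives on streptavidin, is anchored at a biotinylated spot and stays through the rinse. Room light can bleach it while it waits, so I'd keep the slides covered. Under the lamp it is excited roughly several times a second and takes electrons from triethanolamine, creating radicals that start polymerization. Oxygen would intercept these, but nitrogen largely removes that competition. Eosin may bleach during the 20 minutes, but by then it has left a lasting, crosslinked film.

Could that film outgrow the spot? Radicals originate at the surface, and growing chains soon terminate or join the gel. I'd expect spreading of a few micrometres at most, whereas it would take tens to matter on a 300 µm spot.

Next I follow Evans Blue, which meets both hydrogel and the albumin block. It binds albumin well, so could the whole slide turn blue? A monolayer holds only a few picomoles of albumin per square centimetre. Even with several dyes per protein, that gives an absorbance of roughly 0.001. The gel offers a much deeper reservoir, so it should stand out, provided a long final wash doesn't let the dye escape.

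I'd run it as planned, printing a dilution series, purging for several minutes before illumination and staining at about 1 mg/mL for 20 minutes. I'd then rinse briefly, dry promptly and image with fixed, flat-field-corrected illumination, using the red channel. I expect blue spots near 300 µm across, with albumin-only spots nearly blank. I'd take position from each centroid, diameter at half-maximal contrast and intensity after local background subtraction. Intensity should rise above a polymerization threshold and level off at high loading, so I'd read it against the dilution series. A missing dilute spot may simply be below detection, while a missing concentrated one suggests a printing fault.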